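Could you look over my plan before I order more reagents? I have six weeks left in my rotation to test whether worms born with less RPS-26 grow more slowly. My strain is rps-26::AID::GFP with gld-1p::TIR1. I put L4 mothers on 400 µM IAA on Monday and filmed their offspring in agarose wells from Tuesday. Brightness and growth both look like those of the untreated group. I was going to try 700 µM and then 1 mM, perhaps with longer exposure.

Spend that time crossing in sun-1p::TIR1 to replace your driver. With gld-1p, even lifelong maternal exposure to 1 mM can leave hatchlings undepleted, so your movies haven't yet tested the hypothesis. The sun-1p driver covers both germline and early embryo. Once both loci are homozygous, treat L4 mothers with 250 µM IAA for 24 hours at 25°C. The evidence is limited, so confirm a drop of roughly a tenth in hatchling GFP per area against untreated siblings. Then compare growth 2.5-6 hours after hatching, because the difference mostly disappears during L1.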